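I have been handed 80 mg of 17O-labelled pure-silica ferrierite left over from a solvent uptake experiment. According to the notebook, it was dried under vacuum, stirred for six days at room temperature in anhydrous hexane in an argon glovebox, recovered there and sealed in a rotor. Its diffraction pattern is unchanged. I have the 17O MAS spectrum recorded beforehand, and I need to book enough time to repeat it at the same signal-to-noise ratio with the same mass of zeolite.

Six days of stirring makes me check what the liquid was. In liquid water, even hydrophobic pure-silica zeolites exchange framework oxygen, roughly 10–50% in a week, and diffraction may show nothing. Ordinary water would have washed out some label, and I would need extra scans. But this powder was dried, stirred in anhydrous hexane and kept under argon, so it had no water to exchange with. The original enrichment stands. I will book the same time as before, use the same settings and number of scans, and leave the rotor sealed.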